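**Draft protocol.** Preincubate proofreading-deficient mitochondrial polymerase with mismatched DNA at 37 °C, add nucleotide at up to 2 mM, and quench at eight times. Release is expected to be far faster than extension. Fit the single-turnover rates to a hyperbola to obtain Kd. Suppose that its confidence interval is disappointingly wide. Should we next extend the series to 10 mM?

**Comments.** A wider range would leave the one-site assumption built in. An assumption that cannot move passes its error to estimates that can. In models of reaching, holding noise constant probably blames too much variability on execution and too little on planning, yet reproduces average learning.

Here the midpoint would inherit any additional stimulation by concentrated nucleotide, so you could obtain a more precise constant that understates affinity. Even with rate-limiting chemistry and hyperbolic rates, K½ can overshoot the net Kd by up to about an order of magnitude, possibly because a second nucleotide assists incorporation. Whether this enzyme behaves so needs checking.

1. Find a conformational label that preserves activity and fidelity.
2. Titrate from far below K½ on excess dideoxy-terminated DNA, correcting for dilution and inner-filter absorption.
3. Compare dideoxy and normal primers by stopped-flow at constant free magnesium.
4. Fit these and the quench data globally, trying nucleotide activation only if a gap persists.
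5. Report net Kd and K½ separately, naming each primer.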